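A hasty reader would take weak signalling by a domain-swapped Robo3, a fly guidance receptor, as proof that the receptor must be cut to work. The swap is meant to prevent cutting. In cultured cells, though, cutting persists, while binding to a partner that raises the receptor's surface level is lost.

Similarly, mutations that stop HIV integrase binding RNA are used to blame faulty virus maturation on that interaction. The same residues also bind the host protein INI1, so the mutants show only that the shared surface matters.

In both, the intended target is blamed for damage that may lie elsewhere.

**Exercise**

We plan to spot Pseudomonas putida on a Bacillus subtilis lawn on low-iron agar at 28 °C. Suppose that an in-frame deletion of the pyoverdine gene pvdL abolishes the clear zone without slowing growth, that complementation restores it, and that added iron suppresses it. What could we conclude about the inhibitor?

**Solution**

Every test switches a whole pathway, and anything depending on it will switch too. The deletion corresponds to the altered proteins, and a second antimicrobial to their overlooked partners. Such an activity can vanish with pyoverdine, perhaps through shared machinery, though how often is unknown. Iron represses the same pathway, so pyoverdine could be wrongly credited with nearly the whole zone.

Conclude only that inhibition requires pvdL and low iron. Unlike a binding surface, however, pyoverdine can be tested apart from its source. Purify it, check it by HPLC, and apply doses spanning the producer's level to the same lawn, with solvent and iron-saturated controls. Also measure production and antagonism in several low-iron media. Weak inhibition by the pure compound, or abundant pyoverdine without activity, would argue that it cannot explain the zone.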